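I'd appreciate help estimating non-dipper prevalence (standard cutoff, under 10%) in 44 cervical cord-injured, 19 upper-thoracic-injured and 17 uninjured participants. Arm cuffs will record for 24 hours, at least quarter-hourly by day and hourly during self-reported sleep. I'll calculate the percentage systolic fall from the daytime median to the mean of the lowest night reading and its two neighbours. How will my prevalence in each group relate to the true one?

If your prevalences came out wrong despite accurate cuffs, complete recordings and good sleep diaries, the place to look would be the calculation, which none of those checks tests. The 10% cutoff applies to the fall from mean waking to mean sleeping pressure. Your night value is a trough, of the kind used to calculate morning surge. Because it is selected around the lowest reading, it will usually sit below the sleep mean and exaggerate the dip.

With about eight night readings and a standard deviation of 8–10 mmHg, I would roughly estimate that trough at 3–7 mmHg below the sleep mean, adding about 3–6 percentage points to the fall. Someone averaging 120 by day and 112 asleep is a non-dipper at 6.7%, but a trough of 106 makes them a dipper at 11.7%.

The daytime median could work the other way. Dysreflexic surges lift the mean above the median, so using the median reduces the apparent fall. A few surges would probably shift it by only 1–2 mmHg, however, giving a partial offset mainly in the cervical group. Night-time surges, which your trough largely ignores, would enlarge the main error.

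Expect your prevalence to underestimate the true one in all three groups, by unequal amounts, because those misclassified will mostly have true falls of about 5–10%. Uninjured non-dippers tend to lie in that band, so most could disappear, as could many upper-thoracic ones, with each person worth five or six percentage points. Cervical participants with flat or reversed profiles will usually remain non-dippers, so that group will probably still rank highest, though the gaps will be distorted. Use the mean of all sleep readings against the waking mean, time-weighted where sampling is uneven, and report the trough separately without the 10% cutoff.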